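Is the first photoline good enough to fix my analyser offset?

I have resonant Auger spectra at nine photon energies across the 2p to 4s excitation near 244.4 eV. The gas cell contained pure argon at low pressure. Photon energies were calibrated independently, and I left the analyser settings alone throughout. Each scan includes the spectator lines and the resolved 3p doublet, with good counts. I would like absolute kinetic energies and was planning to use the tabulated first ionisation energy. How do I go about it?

Best answer: Your plan is fine. Using the first ionisation feature becomes risky on resonance when the target is a molecule. Its nuclei can move during the core-excited state's lifetime, changing the vibrational envelope until the origin cannot be picked out. You would then compare bands with the direct spectrum and use whichever kept its shape best.

Your cell contains free argon atoms, which have no vibrations. The resonance can change the strengths of the 3p lines, but their binding energies stay fixed and there is no vibrational peak to mistake for an origin. You can calibrate in the ordinary way.

1. Locate the 3p doublet at the high kinetic energy end of each scan. Its components have binding energies of 15.760 eV for 3p3/2 and 15.937 eV for 3p1/2, so the faster electrons belong to 3p3/2.
2. Fit two peaks separated by 0.177 eV, with a common width and a smooth background. Leave both heights free, because their ratio need not stay constant through the resonance.
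3. Call the fitted 3p3/2 position KE_ref, and work out Δ = (hν − 15.760 eV) − KE_ref. At a photon energy of 244.40 eV, for instance, that line belongs at 228.64 eV.
4. Add Δ to every kinetic energy in that scan, including the spectator region. Repeat for the other eight scans, each with its own photon energy.
5. Plot the nine corrections against photon energy. With unchanged settings they should be nearly constant. If they are not, look for drift in the photon energy or in the potentials around the cell.
6. Quote an uncertainty that covers the photon energy and the peak fit, plus any error in the analyser's linearity for lines far from the doublet. The tabulated argon energy contributes very little.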